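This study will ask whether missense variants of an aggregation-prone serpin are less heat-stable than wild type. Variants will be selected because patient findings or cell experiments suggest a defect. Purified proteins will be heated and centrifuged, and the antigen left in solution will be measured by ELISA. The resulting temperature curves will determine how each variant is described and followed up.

Each variant will be compared with wild type both with and without 30% Ficoll, because dilute buffer can conceal reduced stability. That effect is known for yeast-expressed Arg378Cys C1-inhibitor and will be tested here without being assumed.

Samples will contain 250 μg/ml protein in phosphate-buffered saline and 0.1% polyethylene glycol. Two-hour incubations will precede centrifugation at 10,000 × g for 20 minutes. We will attempt to equalise Ficoll before spinning, since it retards sedimentation and may influence the ELISA. The outcome at each temperature will be soluble antigen divided by its matched 4 °C value, compared within each medium.

Differences restricted to Ficoll will require confirmation by native PAGE. Non-reducing gels will assess cross-linking, and crowding will be considered supported only if the difference recurs in dextran but not sucrose. No result will be taken as proof of intracellular behaviour.

Variants showing a Ficoll gap will continue in both media. Those matching throughout will remain unresolved and proceed to activity and secretion assays at 37 °C.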